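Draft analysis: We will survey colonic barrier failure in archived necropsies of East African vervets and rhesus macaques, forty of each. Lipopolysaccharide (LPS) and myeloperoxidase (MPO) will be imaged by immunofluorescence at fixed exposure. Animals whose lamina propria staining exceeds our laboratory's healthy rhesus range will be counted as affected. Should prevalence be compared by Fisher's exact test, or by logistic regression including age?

Comments: Either test inherits a cutoff borrowed from one group and imposed on another. Where groups normally differ in something that feeds the measurement, that difference is mistaken for the property under study. Some lung cell lines, for example, lie under deeper surface liquid, which possibly delays nanoparticles and makes the cells seem poor at transport.

Here the background may come from locally held LPS and resident cells. Healthy Caribbean-origin African green monkeys have more LPS and MPO than healthy rhesus, within the range of some chronically SIV-infected rhesus, yet show intact epithelium and almost no LPS in peripheral nodes. Your vervets are close relatives, though their baseline needs measuring. If it is similar, healthy animals will swell your prevalence estimate. These markers cannot support a shared threshold, so redefine the outcome first:

1. Establish a healthy, uninfected range for each species, averaging 9–12 fields per animal.
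2. Trace claudin-3 along three or four stitched stretches, and calculate 100 × damaged length / total length.
3. Stain axillary nodes for LPS and E. coli.
4. Count an animal as affected when staining above its species' range accompanies breaks and microbial products in the node.
5. Run the regression on that outcome, or the exact test if cases are few.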